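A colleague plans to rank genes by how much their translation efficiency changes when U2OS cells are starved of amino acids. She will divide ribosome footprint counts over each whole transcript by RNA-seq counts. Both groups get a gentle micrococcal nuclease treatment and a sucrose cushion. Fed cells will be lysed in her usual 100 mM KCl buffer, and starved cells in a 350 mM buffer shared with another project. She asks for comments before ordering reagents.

Lyse both groups at 100 mM KCl, with identical detergent, enzyme dose and incubation. Under gentle nuclease treatment, 350 mM salt raises the proportion of reads in 3′UTRs, which can reach a fifth to a quarter of mRNA reads. Her whole-transcript counts would absorb those reads in the starved group, so a buffer difference could reorder the ranking and pass for regulation. She should also count footprints over coding sequences only, since 3′UTR counts alone do not demonstrate translation.

The salt effect is established in U2OS cushion preparations, but laboratories have reported differing outcomes, so she should test it on her own cells. Before lysis, she can divide a culture among 100 mM with 100 U for 40 minutes, 350 mM with that same digest, and 350 mM with 600 U for 2.5 hours. She should isolate ribosomes identically and sequence duplicates. A fall in 3′UTR share larger than the gap between duplicates identifies a setting that controls it. She should then apply that one recipe to fed and starved cells alike.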